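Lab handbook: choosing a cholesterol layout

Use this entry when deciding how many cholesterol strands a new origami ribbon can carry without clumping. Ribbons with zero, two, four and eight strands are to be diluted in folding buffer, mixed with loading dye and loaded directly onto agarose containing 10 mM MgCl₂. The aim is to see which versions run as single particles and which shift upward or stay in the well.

1. Check what goes into the tubes. When DOPC/DOPE vesicles are present, Mg²⁺ can make origami stick to them without anchors. Experience of this is mixed among labs, so vesicle assays need an anchor-free control with and without lipid. These tubes contain ribbons, buffer and dye, with no vesicles, so that problem cannot arise.

2. Keep the normal Mg²⁺ concentration in the samples, gel and running buffer. It protects the fold and is the right choice for a lipid-free gel, so no buffer exchange is needed.

3. Load equal amounts of each version, with the zero-strand ribbon alongside. That lane marks the position of a single particle and reveals any clumping that is unrelated to cholesterol.

4. Keep the gel cool during the run, because heating can damage the structures and blur the bands.

5. Compare the main bands, slower bands and wells. Extra slow material in the cholesterol lanes indicates that the modified ribbons are aggregating.

6. Read the gel in the ordinary way, and take forward the most heavily modified ribbon that still gives one sharp band.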